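**Before you book sequencing**

A retina researcher would naturally assume that counting every cell on a slide gives the true density. However, dissection trims away varying amounts of the sparse periphery, so density reads high. If diseased retinas lose more edge, real cell loss can be hidden.

Crab physiologists can similarly lose the small, hormone-rich parts of an organ while an evenly spread control peptide suggests good recovery. In both cases preparation removes an atypical part, possibly unequally between groups.

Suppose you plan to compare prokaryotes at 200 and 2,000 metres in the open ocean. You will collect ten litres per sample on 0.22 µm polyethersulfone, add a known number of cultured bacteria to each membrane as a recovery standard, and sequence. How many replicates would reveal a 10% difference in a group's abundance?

Before calculating power, we ask whether collection treats all targets alike, since selective loss produces a bias that replicates merely repeat. Tiny cells are your retinal periphery. Your standard resembles the control peptide, because it cannot report losses that happen before it is added. Small-celled groups may read low, and unequal passage between depths could create or conceal your difference.

For coastal surface water, expect about a tenth of prokaryotes in fresh 0.22 µm filtrate: 9-15% with polyethersulfone, and different amounts with other materials. They are smaller than the retained cells and taxonomically skewed. Deep water needs its own measurement, but such a loss would rival the effect you seek.

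Run a pilot at both depths with your intended membrane and volume. Count whole water and filtrate, including faint cells, and sequence a 0.1 µm collection of the filtrate. If your group appears there appreciably, collect both fractions throughout, and base replicate numbers on the variation in their combined abundance.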